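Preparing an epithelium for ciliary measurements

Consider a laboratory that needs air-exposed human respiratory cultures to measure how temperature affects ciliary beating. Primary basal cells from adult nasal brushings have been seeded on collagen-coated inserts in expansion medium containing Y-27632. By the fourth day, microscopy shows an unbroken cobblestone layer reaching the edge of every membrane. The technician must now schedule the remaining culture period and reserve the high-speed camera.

These cultures should be air-lifted at confluence, as is customary. An extended submerged period is useful for fetal alveolar cells in small-molecule medium, whose type II population develops after the sheet closes and ends up smaller if exposed to air early. Nasal basal cells do not produce that population, and air exposure promotes the ciliated differentiation wanted here. The technician should remove the apical liquid, supply airway differentiation medium from below every two to three days, and plan to record after about four weeks, once beating cilia are widespread.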